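The glow from chemically stimulated horse blood, a measure of its neutrophils' oxidative burst, peaks at nearly an hour. In pigs or deer it takes about a quarter of that. Nobody knows why, and protocols may contribute, but a recording sized for those animals makes horses look feeble.

I find something similar with enzymes that burst bacteria. Certain mutants leave a suspension cloudy for an hour before clearing it, so a run fitted to the normal enzyme declares them inactive. In both cases the quick performers set the clock, and the slow ones lose credit for what they can do.

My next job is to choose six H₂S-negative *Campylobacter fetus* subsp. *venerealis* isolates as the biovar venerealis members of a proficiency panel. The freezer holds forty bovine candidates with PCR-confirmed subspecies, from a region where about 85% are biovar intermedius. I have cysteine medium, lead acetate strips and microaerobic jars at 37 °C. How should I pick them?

I would be selecting for the absence of a response, which collects the tardy along with the truly unable. A slow intermedius is my horse blood or lagging mutant, and its white strip is the truncated trace. Since real non-producers are scarce here, about half of the negatives at the standard 72 hours could be intermedius. I might end up failing laboratories for giving the right answer. Nor can I watch for a curve to turn over, because a white strip gives no hint of progress.

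So I can't accept a 72-hour negative as biovar venerealis, when roughly a fifth of intermedius isolates give one. I'll keep the jars sealed, include an uninoculated control, and reread on day five. That should remove most impostors, but longer incubation is untested, so every remaining candidate gets L-cysteine transporter PCR. I'll exclude those giving the 714 bp intermedius product and choose only from those giving 310 bp, requesting more isolates if I fall short.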